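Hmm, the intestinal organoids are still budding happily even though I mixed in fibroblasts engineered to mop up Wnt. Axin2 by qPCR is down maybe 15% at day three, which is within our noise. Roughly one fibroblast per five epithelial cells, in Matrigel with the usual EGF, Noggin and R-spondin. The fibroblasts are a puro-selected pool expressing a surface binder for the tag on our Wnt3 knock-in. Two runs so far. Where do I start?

My best bet is that the binder never meets the Wnt. Paneth cell Wnt3 passes mostly to immediate neighbours and stays on membranes, so fibroblasts scattered through Matrigel have little to mop up. Adding more is unlikely to fix that.

Next, the fibroblasts may be supplying their own Wnts, since intestinal stroma can support organoids lacking epithelial Wnt3. Your R-spondin amplifies whatever remains. The other candidates are poor surface binder expression, which puro resistance doesn't exclude, and a heterozygous knock-in, which leaves untagged Wnt3 free to signal.

Start by checking the genotype and staining live, unpermeabilised fibroblasts with a fluorescent tagged protein, using parental cells as the negative. If only a minority bind, sort the brightest. Stain the cocultures for the tag too, as competent fibroblasts with no Wnt3 on them would point to access.

Then run one plate with organoids alone, with parental fibroblasts and with binder fibroblasts, each at your usual R-spondin and at a half, a quarter and a tenth of it. Include 2 µM IWP-2 as a positive control, which should strongly lower Axin2 within a day or two. If parental fibroblasts sustain budding at doses where organoids alone fail, they are supplying support, and knocking out Porcn or Wls in them will remove the Wnt part. If the binder only works at low R-spondin, use the lowest dose that keeps controls budding.

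Use freshly split crypts in triplicate wells, measure Axin2 and Lgr5 at 24 to 48 hours, and count buds at day four or five. Sort EpCAM-positive cells first or use species-specific primers if you can, because fibroblast RNA muddies the result.

If the fibroblasts bind well but still do nothing, express the binder in the epithelium itself, ideally under doxycycline control. Tethered Wnt might still signal there, so an ER-retained version is the better choice for simple depletion. If the sink has to be fibroblasts, aggregate them with the crypts before embedding to force contact.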